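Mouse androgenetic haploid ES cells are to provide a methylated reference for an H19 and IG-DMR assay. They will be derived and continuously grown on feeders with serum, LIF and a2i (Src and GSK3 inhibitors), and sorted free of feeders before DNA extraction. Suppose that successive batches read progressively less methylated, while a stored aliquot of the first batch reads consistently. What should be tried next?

Model answer: Drift in the assay is the natural suspect, but the consistent stored aliquot argues against it.

The weak point is a standard that is continually regrown under its founding conditions. Conditions that establish a line need not preserve its epigenetic state, and small losses accumulate with passage.

Serum plus a2i allows just such a decline at these two regions, probably because of the serum. Normalising to later batches would make test samples seem more methylated than they are.

New lines should be derived, since a medium change cannot be trusted to restore lost imprints. Serum at 15% is retained for the outgrowth and first one or two passages, because cultures begun without it fail to passage. It is then dropped permanently in favour of N2B27. Feeders, a2i and 1,000 U/mL LIF are present from plating onward. Both regions should be bisulfite-sequenced at early and late passages before the DNA is accepted as a reference.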